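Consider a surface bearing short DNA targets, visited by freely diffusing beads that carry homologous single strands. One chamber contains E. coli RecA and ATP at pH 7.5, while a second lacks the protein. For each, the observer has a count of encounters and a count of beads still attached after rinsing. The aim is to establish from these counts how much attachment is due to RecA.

Attachments arise by two routes. If RecA secures a fraction r of encounters and spontaneous capture secures b, the first chamber reports approximately r + b and the second reports b. Subtraction estimates r, but is informative only when r stands clear of the counting noise.

Background is of the order of 1%. With fully duplex targets at this pH, r almost vanishes, so the difference is mostly noise. Even at pH 6.5, total attachment reaches only about 5%.

We therefore need to increase r while keeping b small. Exposing bases complementary to the invader offers an easier start, but a wholly bare strand could capture beads without exchange. The compromise is to cover the anchored strand's middle with an outgoing strand, leave 35–40 nucleotides open at both ends, and remove bare strands by gel purification. Total attachment then rises to around 10–20%, while b stays low.

The argument does not establish the best tail length, and the mechanism remains uncertain. Since r could include RecA-assisted annealing, confirm displacement separately by placing beads on the outgoing strand and measuring release above controls.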